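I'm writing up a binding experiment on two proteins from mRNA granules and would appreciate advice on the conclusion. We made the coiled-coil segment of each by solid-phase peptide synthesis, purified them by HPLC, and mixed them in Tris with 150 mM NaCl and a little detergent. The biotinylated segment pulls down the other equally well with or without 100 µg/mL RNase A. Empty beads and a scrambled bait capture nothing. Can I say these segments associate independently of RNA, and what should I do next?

Yes, you can. Resistance to RNase is ambiguous when complexes come from cells, where RNA may be packed inside a particle and escape the enzyme at ordinary ionic strength. For that material, I would ask for further digests at 450 and 600 mM NaCl, each beside a tube without enzyme.

Your segments were chemically synthesized and mixed in a defined buffer. There is no RNA to bridge them, hidden or otherwise, so high-salt digestion would add nothing to your claim.

Carry on with the normal plan. Repeat the pull-down with independently prepared mixtures, quantify captured partner relative to immobilized bait, and show the input, empty beads and scrambled bait together. If you want an affinity, follow up with a titration in solution, for example by isothermal titration calorimetry.

In the manuscript, state that the two segments bind directly in vitro without RNA. The defined composition of the mixture is what supports that statement. Limit it to the segments, since the full-length proteins may make additional contacts inside cells.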